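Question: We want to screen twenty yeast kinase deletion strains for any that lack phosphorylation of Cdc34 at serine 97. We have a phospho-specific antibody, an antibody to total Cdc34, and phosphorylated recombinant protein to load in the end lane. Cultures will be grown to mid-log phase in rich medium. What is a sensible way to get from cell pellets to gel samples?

Best answer: A hit in your screen is a missing band, so ask what else could make a band go missing. Sample preparation can erase the signal from a modification while sparing the protein that carries it. A total-protein blot won't warn you, and neither will a standard that goes straight onto the gel.

The tempting method for twenty strains is to heat the cells in reducing 2% SDS at 95°C for five minutes. At this site, that can leave no phospho signal even with fluoride and EDTA present, although total Cdc34 remains detectable. Nobody knows why. Every strain would look like a hit, and the wild type would too.

Choose the extraction on one wild-type culture before screening or trying enrichment. Freeze two pellets in liquid nitrogen and extract one in hot SDS. Resuspend the other in about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors. Break it with glass beads for three one-minute rounds, cooling between them, and add loading buffer without heating. Run 50 µg of each together, and screen with whichever gives the better phospho-to-total ratio.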